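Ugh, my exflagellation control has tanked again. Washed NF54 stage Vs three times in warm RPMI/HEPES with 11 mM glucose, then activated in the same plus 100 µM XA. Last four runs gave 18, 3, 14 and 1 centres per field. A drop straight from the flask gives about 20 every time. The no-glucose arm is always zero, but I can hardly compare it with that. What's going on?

My best bet is the lack of serum, which can make exflagellation erratic even with plenty of glucose. Add 0.1% human serum (10 µL per 10 mL) to the wash and activation media in both arms. That contributes only about 5 µM glucose, too little to support exflagellation, whereas the usual 10% would rescue your no-glucose arm. Serum pools may differ, so check against glucose plus 10% serum over three cultures and titrate up if needed. Dialysed or desalted serum at 10% is a fallback, though it might lack the unidentified helpful component.

Next, the gametocytes may be cooling during the washes and activating early, so they've finished before you count. A drop of a few degrees can trigger them. Use prewarmed tubes and a 37°C block, spin for 30 seconds at about 500 g in a warm rotor, and handle only a couple of tubes at once.

Washing also removes bicarbonate unless you add it. Include 2 g/L, wash at pH 7.3 to 7.4, and activate at a freshly checked pH 8.0. You may also be losing pellet, so count centres per 1,000 red cells.

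To separate these, split one flask into unwashed cells, your usual washes with and without 0.1% serum, strictly warm washes, and strictly warm washes in complete medium. Smear each immediately before activation. Rescue by 0.1% serum points to serum, rounded parasites mean premature activation, intact crescents with rescue only in complete medium implicate the medium, and fewer crescents mean losses.

If it stays erratic, use two larger, faster washes. Hold off interpreting the no-glucose zero until the control is steady, then add glucose back to some starved cells to check they're still capable of responding.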